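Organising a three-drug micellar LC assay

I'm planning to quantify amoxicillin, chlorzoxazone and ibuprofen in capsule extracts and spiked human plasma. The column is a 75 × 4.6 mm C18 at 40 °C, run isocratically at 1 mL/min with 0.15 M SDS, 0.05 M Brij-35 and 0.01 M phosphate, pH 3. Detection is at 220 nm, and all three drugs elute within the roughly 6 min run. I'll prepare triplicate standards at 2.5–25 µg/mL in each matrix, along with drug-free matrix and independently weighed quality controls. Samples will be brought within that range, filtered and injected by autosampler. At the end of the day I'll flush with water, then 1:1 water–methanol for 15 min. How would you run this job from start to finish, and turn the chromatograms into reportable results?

If your results proved wrong despite good standards and quality controls, I would look first at capsule extraction, because controls spiked in solution never have to dissolve from powder. Chlorzoxazone and ibuprofen are poorly soluble in water, so a purely aqueous extraction could read substantially low. Sonication in methanol-containing or micellar solvent makes that unlikely, and re-extracting the residue once will confirm it.

Carryover could also escape a blank run only at the start. However, your range is just tenfold, so about 2% of the top standard would have to carry over to add 20% to the lowest. A washed autosampler typically carries roughly 0.1% or less, and your drugs elute promptly in a strongly solubilising mobile phase. A blank after the top standard is sufficient.

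I would run the method as planned. Make the buffer with sodium phosphate, since potassium precipitates dodecyl sulfate, and equilibrate at 40 °C until retention is steady. Extract a weighed portion of pooled capsule contents and dilute into range. Dilute plasma samples, standards and controls identically in mobile phase, then filter, discarding the first drops. Prepare solutions fresh for amoxicillin's sake, and avoid chilling vials containing SDS.

Inject replicate standards to check resolution and area precision, aiming for 2% or better. Follow with drug-free matrix, calibrators, the carryover blank and samples, with quality controls interspersed and at the end. Check that blank plasma is clear at each retention time. Finish with your water and water–methanol flushes.

Fit peak area against concentration for each drug in each matrix, weighting if the residuals require it. Typical control limits are about 2% for capsules and 15% for plasma, or 20% at the quantification limit. Interpolate, apply any dilution not shared by the standards, and report capsules as milligrams per capsule and percentage of label claim, and plasma as µg/mL with recovery and precision.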